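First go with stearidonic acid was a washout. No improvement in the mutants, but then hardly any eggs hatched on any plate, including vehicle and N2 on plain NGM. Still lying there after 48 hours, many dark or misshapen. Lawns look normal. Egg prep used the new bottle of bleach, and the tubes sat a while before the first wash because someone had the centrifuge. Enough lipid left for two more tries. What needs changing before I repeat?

Change the egg prep. The embryos were almost certainly overbleached during the wait, perhaps helped by the stronger new bottle. Since N2 failed on plain NGM too, the stearidonic acid hasn't been tested yet.

1. Secure the centrifuge and have M9 ready before adding bleach.
2. Check that the bottle is plain, unthickened bleach. For 5 to 6% hypochlorite, use 1 ml with 0.5 ml of 5 M NaOH and 3.5 ml of worm suspension, using proportionally less if it's stronger.
3. Shake and check every minute. When most adults have broken open, usually at four to five minutes, top up to 15 ml with M9.
4. Spin immediately for 30 to 60 seconds at about 1,000 g, then wash three times, since dilution only slows the damage.
5. Rehearse with N2 and the mutant without lipid, looking for about 90% hatching in N2 by morning. If it's poor, shorten the exposure or reduce the bleach.

For the real run, hatch the eggs overnight in M9 and plate only healthy L1s, so a failed prep can't waste supplemented plates. If the mutant eggs prove fragile, use a two to three hour egg lay for all strains instead. Meanwhile, keep the lipid in two aliquots under nitrogen or argon at -80°C.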